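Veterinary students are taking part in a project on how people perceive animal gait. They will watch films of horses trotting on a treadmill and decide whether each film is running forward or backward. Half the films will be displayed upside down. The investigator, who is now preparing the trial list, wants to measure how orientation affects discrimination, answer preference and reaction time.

**What could go wrong with one fully shuffled list?**

An inverted horse looks unnatural, so viewers may lean toward "backward", and continual orientation changes may cost time. Both could be mistaken for effects on gait perception.

**How should the films be arranged?**

Run one block per orientation, with half the viewers beginning on each. Randomize equally many forward and backward films inside both. Genuine discrimination differences should remain.

**Is the benefit certain?**

No, it is inferred from sparse work with faces. Check by allocating viewers randomly to shuffled or blocked lists of equal length and comparing their orientation effects.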